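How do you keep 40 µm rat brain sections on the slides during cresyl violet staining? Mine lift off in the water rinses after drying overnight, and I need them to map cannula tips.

Use gelatin-subbed slides and dry the sections for longer. Poor adhesion to the glass is the likeliest problem, as 40 µm fixed sections often lift from plain slides and sometimes from charged ones.

Dissolve 5 g of gelatin in a litre of distilled water at about 45 to 50 °C, add 0.5 g of chromium potassium sulphate, and filter. Dip clean, degreased slides, drain them, and dry overnight away from dust. Mount from dilute phosphate buffer, around 0.01 M, because dried salt weakens contact. Brush out folds and bubbles, wick off the liquid, and dry for two or three days, or air dry and then leave overnight at 37 °C.

Before staining, take the slides up through 70, 95 and 100% ethanol for about three minutes each, into xylene for five to ten, and back down. This removes lipid and gives more even staining. Dip briefly in distilled water, stain in 0.1% cresyl violet for five to ten minutes, and rinse with a couple of slow dips in still water. Then differentiate in 70 and 95% ethanol, dehydrate, clear and coverslip. Avoid running water and long soaks, which swell and loosen the tissue.

If whole sections float away, suspect the coating. If they peel from an edge or blister, suspect incomplete drying or trapped bubbles.

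For sections already mounted, give them another night at 37 °C and test one expendable slide. If they are on gelatin and still lift, a few hours in formaldehyde vapour in a sealed container in the fume hood helps by cross-linking the tissue to the coating. Sections that float off can often be caught with a brush and remounted.

Photograph the sections containing tracks before staining. Cannula tips are usually visible in wet, unstained tissue at low power, so you can still map a placement if you lose the crucial section.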